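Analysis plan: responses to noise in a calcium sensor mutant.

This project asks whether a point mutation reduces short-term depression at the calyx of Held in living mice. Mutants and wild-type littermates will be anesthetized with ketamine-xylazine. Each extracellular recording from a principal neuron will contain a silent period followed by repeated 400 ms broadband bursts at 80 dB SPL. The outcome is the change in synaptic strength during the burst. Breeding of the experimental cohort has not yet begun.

We will use pure C57BL/6J animals aged 30–60 days, with hearing verified by auditory brainstem responses. Crossing to 129S2 would preserve hearing longer, but would roughly double spontaneous firing and leave almost no sound-evoked depression, probably because the baseline is already depressed.

Strength will be the maximum rising slope of the extracellular EPSP. For each cell, we will divide its mean in the final 50 ms of noise by its pre-sound mean and plot the result against spontaneous rate.

The primary genotype comparison will use cells firing below 20 Hz in silence. Faster cells will be reported separately, because they have less strength left to lose and would dilute a pooled estimate. We will record up to three times as many cells as the primary comparison requires.

Spontaneous and evoked rates must be similar between genotypes before we attribute a difference to the synapse. Since the choice of strain rests on few animals, we will confirm early that quiet controls lose around 40% of their strength.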